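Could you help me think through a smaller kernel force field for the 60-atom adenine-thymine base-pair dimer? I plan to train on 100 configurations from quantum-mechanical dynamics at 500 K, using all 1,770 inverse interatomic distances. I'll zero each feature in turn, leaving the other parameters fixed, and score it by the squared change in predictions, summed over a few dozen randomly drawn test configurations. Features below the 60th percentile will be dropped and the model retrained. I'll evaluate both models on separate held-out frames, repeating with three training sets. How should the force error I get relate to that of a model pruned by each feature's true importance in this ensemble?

I picture the dimer at 500 K: its bonds vibrate within tens of femtoseconds, while its bases slide and their hydrogen bonds open over picoseconds. Could a few dozen snapshots miss something? They could miss a rare contact, but rare contacts usually contribute little to average error. Sampling noise should mostly swap features near the cutoff.

Zeroing bothers me more. The molecule never experiences two atoms suddenly becoming infinitely separated, and that perturbation is largest for close pairs, so my score partly measures proximity. To damage the retrained model, though, this bias must discard information that the surviving features cannot supply. Forces are themselves dominated by close pairs, and I keep 708 distances for 174 internal degrees of freedom. Only 420 pairs lie within individual bases, leaving at least 288 places for contacts between them. I may lose some useful long-range terms, but with 100 training frames, scarce data probably limits accuracy more.

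I therefore expect your force error to be close to that from pruning by true importance, perhaps slightly higher, even though the feature lists will differ. Keep the scoring frames separate from the evaluation frames, as planned, and avoid reading the scores as physical interaction strengths.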